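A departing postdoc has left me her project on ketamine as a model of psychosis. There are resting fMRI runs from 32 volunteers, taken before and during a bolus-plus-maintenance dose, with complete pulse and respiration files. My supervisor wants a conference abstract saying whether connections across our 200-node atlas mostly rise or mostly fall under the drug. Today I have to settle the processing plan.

Most people would regress out motion, tissue signals and physiology, then stop. Yet ketamine's structured artefacts can survive that, and a predominance of rises can flip to falls once independent component analysis (ICA) removes noise components.

So I'll process everything with and without ICA. I'll also pad the tissue model with phase-randomised versions of the ICA and physiological regressors. If padding alone flips the direction, I'll suspect signal loss from regressor count.

My abstract will favour ICA but disclose any disagreement, because neither version is ground truth.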